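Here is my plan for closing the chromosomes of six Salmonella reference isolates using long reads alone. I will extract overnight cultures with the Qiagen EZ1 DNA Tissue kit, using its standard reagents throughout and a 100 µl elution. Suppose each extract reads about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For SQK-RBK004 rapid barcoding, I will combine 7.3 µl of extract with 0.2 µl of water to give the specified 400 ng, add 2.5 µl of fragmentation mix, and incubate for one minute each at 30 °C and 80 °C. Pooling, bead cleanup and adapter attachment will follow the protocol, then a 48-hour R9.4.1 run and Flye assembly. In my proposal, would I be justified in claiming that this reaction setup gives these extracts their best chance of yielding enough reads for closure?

Six Salmonella chromosomes at fiftyfold coverage need only about 1.5 gigabases, which a healthy R9.4.1 run should exceed several times over. Fragments above 30 kb should also leave plenty of reads spanning the ribosomal operons, at 5 to 6 kb each. Your mass is right, too, since 7.3 µl at 55 ng/µl is just over 400 ng, and Qubit is little affected by RNA.

What else comes in with that DNA? Your extract makes up 73% of the 10 µl reaction, so anything dissolved in it reaches the transposase at nearly full strength. The EZ1 uses chaotropic salts and alcohol-containing washes, and some of these can carry into the eluate. Any EDTA would also compete for the magnesium the enzyme needs. I don't know how much of these your eluates would contain, and your checks cannot tell us. Qubit measures DNA, fragment sizing measures its integrity, and an A260/280 of 1.85 is compatible with considerable salt or ethanol.

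The transposase has only about a minute to work before you heat it, so partial inhibition translates fairly directly into fewer barcoded ends. Those ends are where the sequencing adapters attach. The bead cleanup after pooling would remove the inhibitor, but too late to tag the DNA that was missed. You could load an apparently adequate mass and still see idle pores, with the worst affected isolate falling short of the coverage it needs. Running for 48 hours would only partly compensate.

You have about 5.5 µg of each extract and need 0.4, so you can afford to lose some in a cleanup, and gentle handling should preserve enough length.

I would leave out the claim of a best chance. The setup may well work, but nothing here shows that the untreated eluate suits the enzyme. Bead-clean each extract before barcoding, elute in about 50 µl of 10 mM Tris at pH 8, and requantify for the 400 ng input. With that change, I would be fairly confident of enough reads for closure.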